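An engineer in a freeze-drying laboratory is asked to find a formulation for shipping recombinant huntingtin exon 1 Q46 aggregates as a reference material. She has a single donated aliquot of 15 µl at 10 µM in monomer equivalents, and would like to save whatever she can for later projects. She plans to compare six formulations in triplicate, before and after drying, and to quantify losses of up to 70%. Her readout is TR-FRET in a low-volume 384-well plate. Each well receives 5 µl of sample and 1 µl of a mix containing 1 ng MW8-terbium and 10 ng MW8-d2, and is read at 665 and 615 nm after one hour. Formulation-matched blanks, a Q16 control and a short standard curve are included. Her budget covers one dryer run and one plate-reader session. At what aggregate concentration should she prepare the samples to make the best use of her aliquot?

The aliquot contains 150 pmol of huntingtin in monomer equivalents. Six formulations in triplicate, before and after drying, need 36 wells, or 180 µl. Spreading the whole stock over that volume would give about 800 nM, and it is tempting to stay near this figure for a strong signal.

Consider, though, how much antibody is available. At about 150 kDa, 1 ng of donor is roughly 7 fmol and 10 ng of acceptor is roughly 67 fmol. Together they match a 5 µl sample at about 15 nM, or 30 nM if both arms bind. That looks like antigen excess, but many of those epitopes may be buried, and the signal must be read against unbound label that is never washed away. Would a sample dilute enough to match the antibody register at all? In practice it would not. This assay detects these aggregates only above roughly 40 nM and works up to a few micromolar, a range that comes from limited experimental evidence rather than from the antibody arithmetic.

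She needs to quantify samples with only 30% of their material left, so even a start at 100 nM would put the worst ones below the limit. Starting at 500 nM leaves them at 150 nM, with the intact samples still inside the working range.

She should make 40 µl of each formulation at about 500 nM, reconstitute the dried portions to their original volume, and accept that this takes 12 of her 15 µl. Most of the remainder should go into standards from about 30 nM to 1 µM, to confirm on her own reader that 150 nM clears the blanks and that the signal still rises beyond 500 nM.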